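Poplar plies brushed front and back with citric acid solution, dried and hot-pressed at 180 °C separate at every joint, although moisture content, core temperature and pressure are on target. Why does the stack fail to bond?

Most likely it is because you coated both sides. Citric acid bonds by forming esters with the wood itself, so the surfaces must touch closely, and two coated poplar faces can delaminate where one against bare wood holds. It isn't clear whether placement or the doubled dose is responsible.

Coat only the upper face of each ply, leave the top ply bare, then dry and stack with the coated faces up. Start with about 134 g/m² of 50% solution, or 67 g/m² of solid acid per joint. Weigh a sheet at the same dryness before and after coating to check the acid loading.

The next suspect is too little time at temperature, since the ester bonds form slowly. Try holding for ten minutes after the core approaches 180 °C, then release the pressure gradually.

The third is poor contact or wetting on rough, old or overdried veneer. If a water drop still sits on an uncoated face after a minute, sand lightly just before coating. Also check that press stops aren't carrying the load.

The opened joints are your quickest guide. Pale, bare faces suggest starvation, tacky ones suggest undercure, and patchy browning suggests uneven contact or coating. To confirm, press small two-ply samples with your usual treatment, the full dose on one face and half on each, then pry them apart cold and look for torn fibres. If needed, try double the time and sanded faces.

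If none holds, replace about half the acid with sucrose, which gives a more substantial glue line, and press at 190 to 200 °C.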